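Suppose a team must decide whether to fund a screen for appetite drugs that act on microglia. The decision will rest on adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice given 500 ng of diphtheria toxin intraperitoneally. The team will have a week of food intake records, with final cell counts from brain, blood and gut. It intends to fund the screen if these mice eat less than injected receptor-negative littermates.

**Question 1. Would reduced feeding justify a screen aimed at microglia?**

It would not suffice. That dose reduces microglia, lung interstitial macrophages and some lung monocytes. None of the planned samples reveals the lung losses, which the team should assume will occur.

**Question 2. What should the team add?**

It should try a 50 ng group with its own injected littermates, since that dose depletes the lung macrophages while sparing microglia. This is a reasonable first comparison, although it has not been validated as a control. At both doses, the team should count CD11b-positive, CD64-positive interstitial macrophages at 24 hours, because low-dose losses are refilled by day 7. It should count microglia on days 3 and 7 and record feeding in every group.

**Question 3. How should the outcome guide funding?**

Receptor-dependent appetite loss at 50 ng does not require microglial depletion, though its source would remain unidentified. An effect confined to 500 ng could still reflect monocyte loss or deeper or longer lung depletion. The team should fund the expanded experiment now and hold the screen until a validated, more selective method implicates microglia.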